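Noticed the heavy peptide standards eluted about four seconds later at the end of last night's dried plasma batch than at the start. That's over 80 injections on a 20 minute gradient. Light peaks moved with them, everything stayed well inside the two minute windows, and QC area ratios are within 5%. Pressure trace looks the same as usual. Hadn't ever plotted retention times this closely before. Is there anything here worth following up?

No, that's normal, and I'd accept the batch. Four seconds over 80 injections is about 0.3% of your gradient, easily explained by small changes in temperature, mobile phase or column conditioning. The light and heavy peaks moved together, the QC ratios held and the pressure is unchanged, so there's nothing to fix or rerun.

Keep the plot as your baseline and add the first and last QC retention times from future batches. I'd only look again if the shift accumulated enough to bring peaks near the window edges, or came with broader peaks or rising pressure.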